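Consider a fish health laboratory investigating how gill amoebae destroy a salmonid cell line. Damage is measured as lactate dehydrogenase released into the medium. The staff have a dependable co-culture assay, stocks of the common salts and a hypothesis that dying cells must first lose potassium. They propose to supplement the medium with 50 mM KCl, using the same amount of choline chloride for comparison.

Ion selectivity is best judged by how much salt protection requires. Sodium and choline chlorides can themselves prevent most amoebic killing at 50 mM, so a comparison there may conceal a severalfold advantage for potassium. The evidence comes from one parasite and immortalized mammalian cells, and only titration will show whether gill cells behave likewise.

Prepare twofold series of KCl, NaCl, choline chloride and potassium sulfate spanning roughly 1.5 to 50 mM added cation. Sulfate needs half the molarity. Add the amoebae immediately after the salts and sample early. Subtract the release caused by each salt alone, reject injurious doses, and express killing as a percentage of that in unsupplemented medium. Then fit

killing = B + (100 − B)/(1 + (c/IC50)^h),

where c is added cation, B the lower plateau, h the slope and IC50 the half-inhibitory concentration. Report plateaus and confidence intervals.

Selectivity is supported when both controls have reliably higher IC50s than KCl and the two potassium salts agree. Locating the effect in the host requires further work, such as pretreating gill cells with channel blockers and washing before challenge.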